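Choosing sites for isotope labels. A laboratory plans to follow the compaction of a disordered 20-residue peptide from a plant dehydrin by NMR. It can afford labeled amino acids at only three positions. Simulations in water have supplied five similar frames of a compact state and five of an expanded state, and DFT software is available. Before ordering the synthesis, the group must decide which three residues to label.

A label is useful only if its shift responds to compaction, so the order depends on a sound comparison of states. Calculating shifts with each frame's nearby waters looks realistic, but five frozen solvent arrangements add enough scatter to conceal most good sites. A continuum leaves a mainly systematic error, which subtracts out.

Relax each frame with PM7 in its frozen water shell, and then discard all waters. Begin with an empirical predictor such as UCBShift-X, which often discriminates at least as well as DFT. Follow with GIAO calculations in COSMO (ε = 78.4).

Score every carbon and nitrogen, since atom type does not reveal the responsive ones. The score is |mean_A − mean_B| / √[(s_A² + s_B²)/2], with s the standard deviation within each state. Label residues whose nuclei exceed 3.29, preferably by several methods. Be wary of amides that switch from water to an internal hydrogen bond.

Support for this practice is limited and laboratories disagree, so recalculate a few candidates with waters and compare the scatter before ordering.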